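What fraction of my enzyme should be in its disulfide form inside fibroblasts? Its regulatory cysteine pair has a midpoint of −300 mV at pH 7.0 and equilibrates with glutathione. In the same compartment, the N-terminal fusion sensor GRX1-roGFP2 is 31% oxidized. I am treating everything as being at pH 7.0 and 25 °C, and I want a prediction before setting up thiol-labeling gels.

**Best answer:** GRX1-roGFP2 has a midpoint near −290 mV, about 10 mV below the customary roGFP2 value. Although glutaredoxin is a catalyst, attaching it changes the sensor protein.

Your potential is therefore E = −290 + 12.85 ln(0.31/0.69), or about −300 mV. The enzyme's oxidized fraction is 1/[1 + exp((−300 − E)/12.85)], so expect about half. Borrowing −280 mV would predict nearly 70%.

Evidence for the shift is limited, so check it by titrating your fusion beside free roGFP2 in DTT redox buffers at pH 7.0, and use the fusion's fitted midpoint.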